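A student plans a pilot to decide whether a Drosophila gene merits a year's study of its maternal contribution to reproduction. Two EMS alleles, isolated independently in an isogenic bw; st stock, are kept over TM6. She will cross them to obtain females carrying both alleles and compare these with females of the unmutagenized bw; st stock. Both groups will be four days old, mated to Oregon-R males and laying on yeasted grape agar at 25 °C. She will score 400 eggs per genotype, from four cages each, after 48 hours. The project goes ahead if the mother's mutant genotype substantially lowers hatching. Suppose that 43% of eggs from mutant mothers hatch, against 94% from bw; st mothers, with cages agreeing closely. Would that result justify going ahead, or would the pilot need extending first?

The drop from 94% to 43% is large, and with four closely agreeing cages per genotype I am not worried about sampling. What matters is whether something other than the mothers' genotype at this gene could produce it.

My first thought with EMS is unrelated mutations on the treated chromosomes. But the alleles were isolated independently, so in females carrying both, each chromosome's recessive passengers should be covered by the other. A shared second hit is improbable, and anything already present in the isogenic parent is also in the control. That control matches the eye colour mutations too, and the test females no longer carry TM6, so the balancer is not causing the losses.

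Could the embryos be dying of their own genotype? Hatching near one half makes me consider a segregating lethal. However, the fathers are Oregon-R, so every embryo receives a wild-type copy, and both alleles survive as heterozygotes in their stocks. Simple zygotic lethality does not fit. A translocation could also cause roughly half the eggs to fail, but EMS mainly makes point mutations, and nothing here independently suggests a rearrangement. A dominant maternal passenger is likewise possible, but much less economical than two lesions in the gene being tested.

Next I wonder whether the eggs are merely slow or unfertilized. Hatching typically takes about a day at 25 °C, so 48 hours leaves ample margin. The females are matched for age, mates and food, and the control shows that the males and plates are fine. Mutant mothers might mate less, store sperm poorly or make eggs that resist fertilization, but those would still be maternal effects on reproduction. Distinguishing them from embryonic arrest is part of the proposed project, and the decision to start does not depend on which it is.

None of these alternatives is strong enough to warrant another round of pilot work. I am confident that this result would meet her criterion, with the mechanism still open, and I would go ahead without extending the pilot.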